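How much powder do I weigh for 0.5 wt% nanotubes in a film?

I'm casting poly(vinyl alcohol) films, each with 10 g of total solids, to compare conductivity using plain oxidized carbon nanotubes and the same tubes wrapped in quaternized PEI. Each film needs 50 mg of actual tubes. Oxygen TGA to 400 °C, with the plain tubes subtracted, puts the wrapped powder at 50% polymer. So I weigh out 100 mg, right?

What stands out is that your 50% comes from heating polyamine-wrapped carbon in oxygen. Under those conditions the tubes can apparently burn off with the wrapping, even though the plain ones stay intact. Subtracting the plain curve leaves that error in place. Your polymer figure might be two to three times the truth, and the resulting excess of tubes could pass for a conductivity benefit of wrapping.

Before casting, get duplicate CHN results on the well-washed, dry wrapped powder, the plain tubes and your own quaternized PEI with the same counterion. Check that the rise in nitrogen is well beyond the noise, then calculate:

Polymer fraction f = (%N wrapped − %N plain)/(%N polymer − %N plain).

Powder to weigh = 50 mg/(1 − f).

If f were 0.22, for instance, you would need 64 mg, and your planned 100 mg would deliver 78 mg of tubes.

Don't borrow that illustrative value. Support for the early burning is indirect and covers few materials, so let your own nitrogen numbers show how far off the TGA is.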